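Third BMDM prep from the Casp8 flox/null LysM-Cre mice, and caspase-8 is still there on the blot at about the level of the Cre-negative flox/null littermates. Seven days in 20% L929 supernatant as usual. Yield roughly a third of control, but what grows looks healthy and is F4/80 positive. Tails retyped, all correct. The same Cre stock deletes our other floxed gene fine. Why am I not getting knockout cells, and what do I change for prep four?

You are almost certainly making knockout cells and losing them. With flox/null, one excision removes caspase-8, possibly while progenitors still need it, so cells that escape Cre take over. That explains the low yield and healthy survivors, whose one intact allele gives the same band as your controls. Poor recombination is less likely because it wouldn't reduce yield.

For prep four, use flox/flox LysM-Cre marrow with Cre-negative flox/flox controls, and replace the L929 with recombinant M-CSF at 100 ng/mL. Needing two excisions may delay loss until cells tolerate it. Change both, since either could matter, and pilot it because results vary between labs. Use low-endotoxin serum and avoid zVAD, which promotes necroptosis.

Count, blot and PCR for the floxed and deleted alleles on days 3, 5 and 7, including the floaters. You want near-control yields and a fading band.

If you only have flox/null mice for now, use the new medium and split each marrow, controls included, between vehicle and Nec-1s at 10 to 30 µM from day 0, refreshed every two days. Make sure the PCR distinguishes the newly deleted allele from your null, or quantify loss of the floxed allele. If Nec-1s restores yield and the band fades, you were losing cells to RIPK1-dependent death. Expect cells to die after washout, especially with LPS.

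If flox/flox also fails, move to a Ripk3 or Mlkl null background, comparing against littermates lacking only that gene. Borrowed Casp8/Ripk3 double knockout bones would get you there fastest, but Ripk3 loss and RIPK1 inhibition can both mask much of the cytokine phenotype. If you need necroptosis intact, delete after differentiation with CreERT2 and assay promptly.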